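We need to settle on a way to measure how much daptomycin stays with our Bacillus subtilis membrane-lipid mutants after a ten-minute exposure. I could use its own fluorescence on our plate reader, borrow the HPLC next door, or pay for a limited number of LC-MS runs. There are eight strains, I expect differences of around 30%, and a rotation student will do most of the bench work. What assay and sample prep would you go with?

I would borrow the HPLC and measure daptomycin extracted from cell pellets. Its fluorescence depends on the lipid environment, so on the plate reader your mutants could look different while binding the same amount. Save the LC-MS runs for confirming the key strains.

Grow cultures to an OD600 of about 0.5, match their densities, and expose 10 ml of each in medium with 1.25 mM calcium. Start around 2 µg/ml, checking that your most sensitive strain does not lyse within ten minutes. Spin for three minutes at about 8,000 g, save the supernatant, and wash once quickly in 1 ml of HEPES-buffered saline with the same calcium, since binding depends on it. Move the cells to a fresh low-binding tube during that wash, because daptomycin sticks to plastic. The pellets can then be frozen.

Extract each pellet twice with 150 µl of 70% methanol containing 0.1% formic acid, shaking for ten minutes and spinning hard each time. Pool, dilute with an equal volume of water, and inject 50 to 100 µl onto a C18 column, running roughly 25 to 60% acetonitrile with 0.1% TFA. Use fluorescence if available, exciting near 365 nm and reading near 460 nm, or otherwise UV at 223 nm. Make standards in untreated cell extract and normalize to the OD at dosing.

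Have the student begin with wild type alone, including untreated cells, a spiked pellet and a cell-free tube with drug. Aim for recovery above 80% and replicate variation around 10%. At that precision, five or six independent cultures per strain should resolve 30%. Run all eight strains each day in random order, with staggered dosing to keep the exposures equal.

If the pellet peak is too small, scale up to 50 ml before moving to LC-MS. If the cells instead take up a third or more of the dose, measuring loss from the supernatant is easier and avoids washing losses.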